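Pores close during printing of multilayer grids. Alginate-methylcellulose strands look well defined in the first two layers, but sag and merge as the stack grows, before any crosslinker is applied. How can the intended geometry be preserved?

Most likely the ink is too weak at rest to carry the added layers, so it creeps under their weight. A well-established starting point is 3% alginate with 9% methylcellulose, using the high-viscosity grade of about 4,000 cP. Let it swell for around two hours after mixing, and add cells in no more than about 100 µL per gram, since extra liquid softens it markedly. If the recipe already matches, check sterilisation. Gamma irradiation substantially reduces methylcellulose viscosity, whereas autoclaving the dry powder largely preserves it.

The next candidate is excess extrusion or too small a layer step, which makes the nozzle push accumulating material sideways. With a 410 µm nozzle, start near 10 mm/s with a layer height of 0.30 to 0.35 mm, and use the lowest pressure that gives a continuous strand. The design may also leave too little margin. Try 1.5 to 2 mm between strand centres, as tighter spacing encourages fusion and much wider spans sag.

To distinguish these, print a two-layer grid and a full-height grid, then photograph both immediately and after ten minutes. Pores that keep shrinking after printing indicate weak ink. Strands that flatten as the nozzle passes, or ink collecting on the tip, indicate flow or layer height. Drooping only between supports calls for shorter spans. Use cell-free ink diluted exactly as the real batch would be.

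Crosslink each grid as soon as it is finished, in 100 mM calcium chloride for ten minutes, rather than waiting for a full plate. If tall stacks still slump, mist lightly with 10 to 20 mM calcium chloride every two layers, keeping it off the nozzle. Too much prevents the layers from bonding. Printing two consecutive layers in the same direction also helps keep side pores open.

Where the ink must remain soft, print into a gelatin microparticle support bath containing about 10 mM calcium chloride, then release at 37 °C and complete the crosslinking.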